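Dear colleague,

Whatever a procedure discards tends to differ from what it keeps. Mouse intestine cultured overnight sheds its villi, the tiny projections of its lining. These can carry the whole detectable response to a stimulus, so harvesting only the remaining tissue makes it seem unresponsive.

Likewise, the program FALCON-Phase, which separates a genome's parental copies, keeps only the span of each alternative sequence that aligns to the main assembly. Unmatched ends vanish, and the copies look too alike. Both procedures retain only what is anchored.

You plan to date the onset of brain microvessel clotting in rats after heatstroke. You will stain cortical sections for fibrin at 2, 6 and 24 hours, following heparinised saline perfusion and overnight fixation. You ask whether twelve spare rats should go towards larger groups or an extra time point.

Your preparation also selects for anchorage, and so undercounts anything still loose. Drifting clots could leave with the saline as villi leave with the medium. Either use of your rats might then sharpen a date that is too late.

In mouse cerebral malaria, the earliest coagula move and dissolve, and perfusion probably removes them. For heatstroke that is only a suspicion, but timing onset calls for a readout without perfusion. Saving the outflow won't do, since it cannot show where clots were or recover dissolved ones. Spend those rats on a pilot, half heated and half unheated, without heparin. At two hours, image fluorescent fibrinogen through thinned skull for 15–45 minutes, then perfuse and stain. If coagula appear in life but not in sections, build your schedule around live imaging.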